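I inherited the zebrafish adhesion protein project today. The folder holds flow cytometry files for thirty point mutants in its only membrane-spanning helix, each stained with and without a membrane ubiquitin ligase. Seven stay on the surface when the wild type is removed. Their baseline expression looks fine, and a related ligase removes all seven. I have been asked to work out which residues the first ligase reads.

Each of these measurements comes from taking one side chain away and putting another in. Resistance could follow from either event. Even a helix that the ligase merely tolerates might be spoiled by a newcomer, perhaps through altered tilt or self-association, though those explanations are unproven. The related ligase may simply tolerate different things.

So my first construct will have valine throughout the hydrophobic stretch, at its original length. I will leave the anchoring residues, both flanks and the tail lysines alone. If it fails to assemble or reach the surface, it tells me nothing.

I will score it as 1 − (log P − log B)/(log M − log B), using geometric means with ligase (P), without ligase (M) and from cells lacking the protein (B). Wild type and a resistant tail truncation will be my references.

A wild-type score would make interference the likely explanation and send me to the flanks. A low score, with the related ligase still active, would justify adding native residues back. For now, I have seven incompatible substitutions and no motif.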